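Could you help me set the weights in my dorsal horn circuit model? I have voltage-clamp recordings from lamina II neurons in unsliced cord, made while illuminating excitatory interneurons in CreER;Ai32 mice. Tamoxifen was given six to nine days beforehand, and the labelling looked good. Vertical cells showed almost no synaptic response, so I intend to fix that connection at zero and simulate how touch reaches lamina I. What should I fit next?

Leave that weight unknown for now, because your interneurons may never have fired. A week after tamoxifen, expect photocurrents on the order of 10 pA, enough for only a millivolt or two during a brief flash. A false zero would force your model to route touch elsewhere.

1. Repeat the recordings at least three weeks after induction. Opsin probably needs that time to build up, although the estimate comes from a single driver.

2. Check your own time course by plotting peak photocurrent against days since tamoxifen, using 500 ms steps at −70 mV.

3. With your mapping light, record spike probability and jitter from rest at 0.1, 2 and 10 Hz. Borrowed rates are unsafe, since reliability differs between labs for unresolved reasons.

4. Once the source cells fire dependably, record vertical cells during ten 5 ms pulses at 0.1 Hz. Look for brief, constant latencies, and test directness with tetrodotoxin plus 4-aminopyridine.

Fit the weight from those recordings. Meanwhile, run the model across a range of values to see which predictions depend on it.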